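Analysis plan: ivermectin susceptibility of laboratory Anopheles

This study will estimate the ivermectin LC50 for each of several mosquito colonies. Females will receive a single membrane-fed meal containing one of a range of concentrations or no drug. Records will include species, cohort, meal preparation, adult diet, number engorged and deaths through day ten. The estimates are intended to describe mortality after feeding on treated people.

Only feeds using fresh whole blood will enter the primary analysis. Plasma understates lethality in An. dirus and overstates it in An. minimus, even when controls look alike, so no shared adjustment will be applied. Plasma restored with fresh red cells will qualify only after agreeing with fresh blood at matched, partly lethal concentrations in the species concerned.

Eligible cohorts will receive 5% multivitamin syrup with 5% sucrose until 48 hours after emergence. They will then have 10% sucrose, apart from 16–20 hours on water before feeding at 5–7 days old. Longer supplementation is excluded because it can substantially raise the An. dirus LC50, while the short course appears to reduce background deaths with much less distortion.

For each species, we will fit mortality = b + (1 − b) × C^h / (LC50^h + C^h), with meal concentration C, estimated baseline mortality b and slope h.

Because the diet's benefit is not firmly established, initial cohorts will include a sucrose-only arm. We will report b and LC50 with confidence intervals under both diets.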